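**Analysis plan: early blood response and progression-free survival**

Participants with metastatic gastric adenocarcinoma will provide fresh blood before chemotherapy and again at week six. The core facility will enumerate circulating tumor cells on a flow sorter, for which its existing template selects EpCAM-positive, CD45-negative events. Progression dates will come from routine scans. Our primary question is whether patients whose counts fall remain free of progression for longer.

We will replace the template, because tumor cells can acquire CD45, and a shift in that variable fraction could mimic response. A pooled CD3, CD14, CD16, CD19, CD20 and CD56 channel will flag leukocytes. CD45 will only subdivide lineage-negative, EpCAM-positive cells, with both subsets counted. Since tumor cells may also carry CD3, CD14 or CD16, lineage-positive, EpCAM-positive events will be held separately and added once verified by imaging and, where possible, copy number. As validation remains sparse, healthy blood will define background. We will model total and conventional counts per mL separately, without applying established cutoffs to the total.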